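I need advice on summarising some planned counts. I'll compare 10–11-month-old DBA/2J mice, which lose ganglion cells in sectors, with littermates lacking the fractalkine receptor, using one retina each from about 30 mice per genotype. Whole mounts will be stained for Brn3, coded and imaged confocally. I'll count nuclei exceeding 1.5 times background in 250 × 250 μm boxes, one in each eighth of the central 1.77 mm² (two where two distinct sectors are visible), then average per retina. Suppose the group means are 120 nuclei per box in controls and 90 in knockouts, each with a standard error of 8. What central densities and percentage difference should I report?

Let's start with the areas. Each box covers 0.0625 mm², so eight cover 0.5 mm², about 28% of our central region. Could patchy loss fool us? We sample every eighth, and the boxes are wide enough to catch a good part of most sectors. With coded samples, hitting or missing a patch mainly adds scatter, which is already in our standard errors. We would need a consistent placement bias of 30 nuclei per box to create this gap, which is unlikely.

Next, a split eighth gets two votes in a simple average. If two eighths are split and differ from the rest by 40 nuclei, our retinal mean shifts by about six, and only the difference in that shift between genotypes biases the comparison. Averaging each pair first removes the extra weight.

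Could counting saturate? At roughly 10 μm across, 120 nuclei cover about 15% of a box, so we should resolve them comfortably.

We can therefore multiply by 16 and report 1,920 ± 128 Brn3-positive nuclei per mm² in controls and 1,440 ± 128 in knockouts (mean ± SEM, about 30 mice each). Central density is 25% lower in knockouts. The difference is 480 per mm², with a standard error of about 180 and an approximate 95% confidence interval of 120 to 840.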